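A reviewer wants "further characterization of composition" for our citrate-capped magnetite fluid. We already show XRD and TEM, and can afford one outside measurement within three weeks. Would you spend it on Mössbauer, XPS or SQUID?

I'd spend it on Mössbauer. The reviewer most likely wants to know whether you have magnetite or maghemite, since the two look very similar in XRD and TEM, and small particles oxidize readily in water. Mössbauer distinguishes the iron environments throughout the particle and lets you estimate the magnetite fraction.

Ask for a low-temperature spectrum, plus one at room temperature if the price allows. Around 10 nm and below, superparamagnetic relaxation can collapse the room-temperature pattern and leave it hard to interpret. Send the facility your TEM sizes so they can choose between about 80 K and liquid helium temperature, and confirm that they can deliver the fit within your deadline. The mean isomer shift is a useful measure of stoichiometry when the components overlap.

They will typically want 30 to 50 mg of powder. Use the batch in the paper, dry it under vacuum or nitrogen without heating, and ship it sealed under inert gas, because oven drying in air oxidizes it. Expect partial oxidation anyway, and be ready to write "magnetite/maghemite" and state the sample's age.

XPS is the better choice only if the comment concerns the coating or surface, as it probes the outer few nanometres and its iron fits are easily disputed. SQUID wins if the reviewer is really questioning magnetic performance, but a low magnetization cannot separate oxidation from surface disorder.

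Meanwhile, cover the citrate with FTIR and TGA on washed particles if you have access. Also dissolve an aliquot in deaerated hydrochloric acid and run a phenanthroline assay promptly, with and without hydroxylamine. Ferrous iron is a third of the total in pure magnetite and absent in maghemite. If no Mössbauer slot comes up, that ratio and the lattice parameter from your existing XRD (about 8.39 Å for magnetite and 8.35 Å for maghemite) make a respectable reply.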